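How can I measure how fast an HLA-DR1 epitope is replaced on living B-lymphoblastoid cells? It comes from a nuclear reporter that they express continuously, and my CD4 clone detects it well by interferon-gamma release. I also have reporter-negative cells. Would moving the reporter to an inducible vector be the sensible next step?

Strip your existing cells for 20 minutes on ice in 0.131 M citric acid/0.066 M Na2HPO4, pH 3.1. This can remove class II recognition as well as class I without killing them. Induction can add days while protein accumulates.

Neutralise with medium, wash and reculture. Fix aliquots immediately and over the following hours and days, so that they cannot recover during the assay. Divide their responses by those of unstripped cells, subtracting reporter-negative background from both. Few epitopes have been validated, so confirm that yours starts near zero and the cells survive.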